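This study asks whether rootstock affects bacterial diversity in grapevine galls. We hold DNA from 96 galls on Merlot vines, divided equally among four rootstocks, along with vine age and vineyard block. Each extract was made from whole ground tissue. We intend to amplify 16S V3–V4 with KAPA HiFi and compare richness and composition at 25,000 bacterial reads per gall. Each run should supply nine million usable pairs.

The rootstock comparison depends on bacterial depth, which standard 341F/785R primers would mostly lose to host organelles.

After aligning against both organelles, we will end the reverse primer on a conserved bacterial base that differs in chloroplast. This can nearly eliminate chloroplast reads without blockers. The primer will carry a phosphorothioate bond between its last two bases from the first order, because KAPA HiFi would otherwise be expected to remove the mismatch and restore amplification. Non-proofreading Taq is our alternative.

Results differ among laboratories, so we will pilot standard and modified primers on each rootstock, counting chloroplast, mitochondrial and bacterial reads separately. Only after confirming suppression will we provisionally expect 30–90% bacterial reads, with the remainder mostly mitochondrial.

Samples per run will equal usable pairs times the lowest pilot bacterial fraction, divided by the product of depth and pooling margin. A fraction of 0.3 and margin of 1.5 allow 72, requiring two runs balanced by rootstock.

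Diversity models will include age, block and run. Conclusions will exclude poorly covered taxa, including Cyanobacteria, identified by a database check.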